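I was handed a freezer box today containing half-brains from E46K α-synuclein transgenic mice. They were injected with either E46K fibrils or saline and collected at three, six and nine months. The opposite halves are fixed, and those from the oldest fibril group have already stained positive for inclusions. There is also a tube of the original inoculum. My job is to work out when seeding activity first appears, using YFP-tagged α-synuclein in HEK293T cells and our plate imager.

My first instinct is to match the sequence with an E46K reporter, but that could leave the entire time course blank. A slowly growing aggregate has months to accumulate in a neuron, whereas my cells will dilute it by dividing every day or so. The long course in these mice hints at slow growth, although low titer could also explain it.

The decision that matters most is therefore the construct. With E46K in both inoculum and host, I want full-length E46K,A53T α-synuclein–YFP. E46K should accommodate the fold, and A53T should make aggregation fast enough to see. Support for this is narrow and the speed explanation is unproven, so I will pilot it beside E46K alone, wild-type and A53T. I would choose differently for multiple system atrophy seeds, which E46K blocks and which need wild-type or A53T.

My positive controls will be the brains with confirmed inclusions. The tube of fibrils cannot do that job, because a reporter that responds to recombinant material may miss the seeds recovered from a mouse.

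I will image about four days after adding extract and divide total aggregate fluorescence by cell count. Baselines can differ severalfold between reporters, so each gets its own saline-brain wells. I will run replicates, since responses can vary widely, and take forward the line that best separates positives from controls.

For any negative animal, I will check phosphorylated α-synuclein staining and blot for insoluble total α-synuclein. Finding aggregates would make me doubt the reporter. However, I will not discard an early positive just because the mouse lacked symptoms or inclusions, since seeding can occur without either.

Finally, I need to exclude leftover inoculum. Its maximum concentration is the injected mass multiplied by the fraction of the whole brain loaded per well, divided by well volume. I will titrate the original fibrils and confirm that this figure lies well below the detection limit.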